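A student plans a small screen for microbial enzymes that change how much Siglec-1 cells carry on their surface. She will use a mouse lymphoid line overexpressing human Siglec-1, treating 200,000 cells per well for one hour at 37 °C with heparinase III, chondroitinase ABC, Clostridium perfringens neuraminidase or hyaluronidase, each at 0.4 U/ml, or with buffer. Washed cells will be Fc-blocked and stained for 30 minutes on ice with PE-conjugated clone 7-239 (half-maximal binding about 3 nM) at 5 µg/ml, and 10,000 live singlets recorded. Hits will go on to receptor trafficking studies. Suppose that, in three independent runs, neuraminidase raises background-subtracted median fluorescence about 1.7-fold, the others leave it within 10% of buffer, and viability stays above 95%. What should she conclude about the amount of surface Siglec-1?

A 1.7-fold rise in three independent runs is unlikely to be noise. High viability and gating on live singlets argue against dead cells or clumps, Fc blocking limits nonspecific binding, and the buffer and other enzymes show that the incubation alone is not responsible. More antibody is probably binding. An hour at 37 °C is long enough for trafficking to change surface abundance, but that reading requires the antibody to detect Siglec-1 equally well before and after treatment.

Neuraminidase is the one enzyme here with a direct reason to break that condition. Siglec-1 binds sialic acid, and a lymphoid cell surface is rich in sialylated molecules that can occupy it. Clone 7-239 blocks ligand binding, so those neighboring ligands may in turn hinder the antibody. Removing sialic acid could then increase staining without adding any receptor.

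Antibody excess might seem to exclude this. Assuming the stated mass refers to a 150 kDa IgG, 5 µg/ml is about 33 nM, which would give roughly 92% occupancy and leave room for only a 9% rise. However, that holds only if the 3 nM figure applies to these untreated cells after 30 minutes on ice, which is the very point in doubt. Sialic acids bind weakly, but their local concentration at the membrane is high, and a short, cold stain may not reach equilibrium. A roughly ninefold weakening of apparent affinity would lower occupancy to about 55%, enough for its reversal to explain the result. The negative enzymes do not help, since none removes sialic acid.

She should conclude that neuraminidase increases 7-239 staining, and that a change in the amount of surface Siglec-1 has not been shown. Confidence in that limit is high, while unmasking is the leading but unproven explanation. Before starting trafficking studies, she should repeat the neuraminidase and buffer comparison on cells lightly fixed beforehand, so that receptors cannot be delivered or removed. A similar rise there would indicate better antibody access, whereas a rise confined to living cells would justify taking the hit forward.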